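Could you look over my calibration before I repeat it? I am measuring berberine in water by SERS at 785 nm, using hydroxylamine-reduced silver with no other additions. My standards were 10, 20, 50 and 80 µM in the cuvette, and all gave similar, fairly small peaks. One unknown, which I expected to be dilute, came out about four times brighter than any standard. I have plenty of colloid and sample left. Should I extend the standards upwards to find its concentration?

Data like these arise when berberine both aggregates the silver and provides the signal. It produces the most effective aggregates near 1 µM, while 10-100 µM gives a plateau several times lower and 0.1 µM gives nothing detectable. Your bright unknown is therefore probably more dilute than every standard.

First, extend the series downwards to 0.1, 0.3, 0.5, 1, 2 and 5 µM. Add one part of twentyfold stock to nineteen parts fresh colloid, measure immediately, and integrate 1242-1308 cm⁻¹. The peak's position is only approximately known, and monolayer arithmetic cannot pin it down.

Next, record extinction at matched mixture ages. The band near 700 nm should be strongest around the Raman maximum, although overdosed standards can show it too.

Finally, run the unknown alongside twofold and fourfold dilutions, because a single intensity can fit two concentrations. If dilution brightens it beyond the usual 5-10% scatter, it began above the peak. Quantify from dilutions on the rising, low-concentration side, and check that they agree after correcting for dilution.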